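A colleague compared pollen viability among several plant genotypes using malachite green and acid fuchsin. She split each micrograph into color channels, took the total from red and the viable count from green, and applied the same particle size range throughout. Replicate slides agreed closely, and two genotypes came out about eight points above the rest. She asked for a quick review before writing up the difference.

The shared size range needs attention before that difference can be trusted. A minimum low enough for aborted grains can also admit the small, balloon-like blobs that cling to viable grains in certain genotypes. These are probably cytoplasm forced out during staining. They take up fuchsin and are counted in green without adding to the red total. One for every ten viable grains would lift a true 80% to 88%, enough to explain her whole effect. Close replication offers no protection, because the same genotype tends to produce blobs on every slide.

She should examine the originals and measure hand-identified aborted grains, viable grains, and blobs in all genotypes. The red minimum belongs below the smallest aborted grain. The green minimum belongs just beneath the smallest true viable grain, which leaves the total untouched.

She should then recount and view the rejected objects, especially if the two leaders fall furthest. The size of any bias has to be established in her own material by manual scoring of each genotype. Where blobs and viable grains overlap in area, she should report the manual values.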